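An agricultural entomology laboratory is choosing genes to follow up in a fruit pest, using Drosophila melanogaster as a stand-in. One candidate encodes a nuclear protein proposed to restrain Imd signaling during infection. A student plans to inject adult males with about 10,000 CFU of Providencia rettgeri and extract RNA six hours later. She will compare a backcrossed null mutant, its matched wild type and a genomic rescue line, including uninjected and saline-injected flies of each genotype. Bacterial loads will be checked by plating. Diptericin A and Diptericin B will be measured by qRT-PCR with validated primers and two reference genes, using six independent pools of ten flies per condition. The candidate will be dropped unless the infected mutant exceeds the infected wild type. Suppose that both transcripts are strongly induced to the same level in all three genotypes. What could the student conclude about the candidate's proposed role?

Equal induction shows that the flies can switch Imd signaling on without this protein. The proposal, however, is that the protein holds the response back, so we need to ask whether losing a brake would have been visible under these conditions.

Several explanations for a misleading result are already covered. Backcrossing and the rescue line make genetic background an unlikely culprit, and a null leaves no residual protein to do the work. Validated primers, two reference genes and six pools make it unlikely that a large difference was lost in measurement. A mutant might also signal more strongly per bacterium while carrying fewer bacteria, but plating would reveal that. We will assume the loads match.

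Now consider the inoculum. Providencia rettgeri supplies the peptidoglycan that triggers Imd, but it is also a pathogen that multiplies in the fly and keeps shedding more. Ten thousand cells is a substantial starting dose, and at six hours the stimulus is probably still growing. The Diptericin promoters may therefore be working near their maximum even in wild type, in which case removing an inhibitor could add little. Measuring two Diptericins doesn't solve this, because they share a pathway and could reach a ceiling together.

The persistent stimulus also means that the response has had no chance to subside. A nuclear protein that helps remove Relish from promoters might leave the initial rise untouched and matter only during shutdown. We can't tell from these data that either effect is hiding a phenotype, but both are quite plausible.

The controls offer a partial view below the ceiling. Uninjected flies test for repression at rest, and the saline injection makes a wound that itself induces a modest response. Higher expression in those mutants, corrected by rescue, would support a restraining role. Equal expression would still leave open a brake that is engaged only by infection.

The student can conclude with reasonable confidence that the gene is not needed to limit these two transcripts at this dose and time. She cannot conclude that it doesn't restrain Imd signaling. Before dropping it, she should compare the three genotypes using heat-killed bacteria, at a dose shown to give submaximal induction in wild type, and follow expression through its decline over about 48 hours.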